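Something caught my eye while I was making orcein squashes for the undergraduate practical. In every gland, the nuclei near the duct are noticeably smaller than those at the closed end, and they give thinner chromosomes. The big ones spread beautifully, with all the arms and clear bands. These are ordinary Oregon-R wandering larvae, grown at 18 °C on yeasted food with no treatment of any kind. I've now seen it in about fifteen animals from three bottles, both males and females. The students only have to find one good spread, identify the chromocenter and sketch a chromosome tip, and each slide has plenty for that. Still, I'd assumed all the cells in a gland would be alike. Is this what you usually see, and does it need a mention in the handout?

Yes, that's normal, and your preparations are fine. The cells of a salivary gland don't all go through the same number of rounds of endoreplication. Those at the closed, distal end reach the highest polyteny, typically around a thousand copies, while those towards the duct do fewer rounds and so have smaller nuclei and thinner chromosomes. Seeing it in both sexes and all three bottles is just what you'd expect. You may also notice a ring of really tiny nuclei where the gland joins the duct, which are the diploid imaginal cells that go on to build the adult gland.

It deserves a brief mention, mainly so that students don't settle on a thin spread or think they've spoiled the slide. You could write: "Nuclei vary in size because cells at the closed end of the gland have copied their DNA more times than those near the duct. Scan at low power for a large, well-spread set of chromosomes, then switch to high power to find the chromocenter and sketch a tip."

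Keep growing the larvae as you are, since cool, well-fed cultures give the best chromosomes. If students dissect their own, tell them to hold the gland by the duct end, so that any forceps damage falls on the cells they need least.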